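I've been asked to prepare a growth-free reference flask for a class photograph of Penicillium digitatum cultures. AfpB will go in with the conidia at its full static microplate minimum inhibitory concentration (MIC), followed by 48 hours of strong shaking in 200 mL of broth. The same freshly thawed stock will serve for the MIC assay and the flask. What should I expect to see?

Deterioration in storage is the usual fear, but the MIC will describe the very stock I use. I am, though, moving a dose between formats, which can change its strength. AfpB inexplicably becomes much more potent in shaken flasks, where about MIC/60 can stop this fungus. That ruins an experiment when someone needs partial growth and a harvest.

I need neither, only a flask without growth. Extra potency just puts my dose further beyond the threshold, so it cannot change the answer. I expect no visible mycelium, and have no reason to search lower doses. I'll add the full MIC at inoculation, shake for 48 hours and take the photograph.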